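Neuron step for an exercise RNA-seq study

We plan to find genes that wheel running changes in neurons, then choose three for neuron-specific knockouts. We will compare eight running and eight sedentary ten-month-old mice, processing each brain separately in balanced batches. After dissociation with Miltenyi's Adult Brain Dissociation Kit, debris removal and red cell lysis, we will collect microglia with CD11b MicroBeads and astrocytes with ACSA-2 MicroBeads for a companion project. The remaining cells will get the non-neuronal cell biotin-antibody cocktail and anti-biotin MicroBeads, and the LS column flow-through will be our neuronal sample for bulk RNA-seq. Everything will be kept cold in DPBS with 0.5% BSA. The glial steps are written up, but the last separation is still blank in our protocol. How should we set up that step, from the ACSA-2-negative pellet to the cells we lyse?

Your flow-through will contain whatever the antibodies fail to catch, and at ten months that may not be mostly neurons. Adult neurons survive dissociation poorly, while small vascular cells survive comparatively well. The protease that frees the cells also trims their surface proteins, and some endothelial markers, including CD31, are sensitive to papain digestion. A cell that has lost its target epitope passes through the column just as a neuron does. I can't tell how much this affects a proprietary cocktail, but even modest escape could dominate a small neuronal yield. Labs' results with this cocktail are mixed, with some getting high neuronal purity and others finding endothelial cells or oligodendrocytes in the flow-through.

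That matters because running also affects brain vessels. An endothelial response could replicate beautifully across your mice and send you into three knockouts in the wrong cell type. Balanced batches wouldn't prevent it, and a second column wouldn't catch unlabelled cells.

The earlier separations worry me less. Leftover CD11b or ACSA-2 beads should just retain more unwanted glia. Any trace biotin in the BSA could compete for the anti-biotin beads, but that is unlikely to matter with a grade intended for magnetic sorting.

For up to ten million cells, resuspend the pellet in 80 µL of cold buffer, add 20 µL of cocktail and refrigerate for five minutes. Wash with 1 mL, spin at 300 g for ten minutes and resuspend in 80 µL. Add 20 µL of anti-biotin beads, refrigerate for ten minutes and bring to 500 µL. Apply this to an LS column in the magnet, prerinsed with 3 mL, and collect the flow-through with two 1 mL washes. Pellet and lyse immediately. Your kit insert takes precedence if its volumes differ.

Before using study animals, run the whole sequence on two spare mice of the same age. Fix the final fraction and count what proportion of nucleated cells stain for NeuN, against ERG for endothelium and OLIG2 for oligodendrocyte lineage cells. These nuclear markers are sheltered from the digestion. Adopt the step only if neurons overwhelmingly dominate, say around 90%. I think there is a substantial chance they won't, in which case reserve one hemisphere for sorted NeuN-positive nuclei and dissociate the other for glia.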